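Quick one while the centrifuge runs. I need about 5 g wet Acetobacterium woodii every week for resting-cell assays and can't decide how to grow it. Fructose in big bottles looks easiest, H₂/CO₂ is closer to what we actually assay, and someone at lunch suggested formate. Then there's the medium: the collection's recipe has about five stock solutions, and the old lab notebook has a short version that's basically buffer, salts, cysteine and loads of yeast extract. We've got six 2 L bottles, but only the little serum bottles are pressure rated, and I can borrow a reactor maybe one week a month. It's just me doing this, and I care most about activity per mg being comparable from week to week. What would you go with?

I'd use fructose in the 2 L bottles with the collection's medium, since defined metals and vitamins keep activity steadier than yeast extract does. Acetogens need plenty of iron, and even loads of yeast extract may supply too little. Make the stocks in bulk.

Start with four bottles, each holding 1 L with 20 mM fructose under 80:20 N₂/CO₂ at 30 °C, with pressure relief because acid production releases CO₂. Adjust the number after weighing your first harvest. If growth slows early with fructose left, test an extra 5.6 mg/L ferrous sulfate heptahydrate in one bottle. Standardise the iron level and inoculum, harvest anaerobically at the same late exponential OD, and run one reference assay per batch.

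Fructose-grown cells can have lower hydrogen-dependent activity, so compare them once with H₂/CO₂ cells from serum bottles. If they fall short, switch to about 100 mM formate, accepting lower yields and more volume. Save the reactor for confirming key results with H₂/CO₂-grown cells.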